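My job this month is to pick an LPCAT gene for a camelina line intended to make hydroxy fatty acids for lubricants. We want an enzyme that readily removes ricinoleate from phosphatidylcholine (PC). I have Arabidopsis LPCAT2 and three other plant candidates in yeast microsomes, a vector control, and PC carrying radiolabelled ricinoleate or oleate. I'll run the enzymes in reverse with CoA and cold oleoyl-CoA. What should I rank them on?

The natural first move is to rank them on labelled acyl-CoA. But with LPCAT2 in yeast microsomes, nearly all released ricinoleate ends up as free acid, even with the cold trap, and other plant LPCATs appear to behave alike. I'd be discarding that product with the chloroform and could reject a good gene.

So I'll count free acids from the chloroform after thin-layer chromatography, and acyl-CoA from the washed aqueous phase and protein after saponification. For each acyl group, I'll add the two and subtract the vector control. Those totals will decide my shortlist.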